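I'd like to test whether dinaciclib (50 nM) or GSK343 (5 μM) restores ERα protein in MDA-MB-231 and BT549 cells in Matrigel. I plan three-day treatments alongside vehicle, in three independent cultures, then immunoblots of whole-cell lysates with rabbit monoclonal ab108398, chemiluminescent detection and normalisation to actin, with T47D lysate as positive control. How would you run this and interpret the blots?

Both lines are essentially ERα-negative, so you are looking for a band appearing over a nearly blank background, which suits an immunoblot. One thing that could distort it is Matrigel carried into the lysate, since it inflates protein assays and leaves lanes underloaded with cellular material. Releasing the cells in cold recovery solution and washing them should make this minor, and actin will reveal any remaining imbalance.

I would also watch survival with dinaciclib. At 50 nM it inhibits CDK9 as well as cell-cycle kinases, so three days may kill many cells and suppress transcription. That is unlikely to create a convincing full-length ERα band, but heavy loss would weaken a negative result. Check viability and cleaved PARP, and add a lower dose, around 10 nM, if few healthy cells remain.

The other concern is that strong T47D signal could tempt you into an exposure too short for modest re-expression. A dilution series of that lysate, separated from the samples by an empty lane, handles this and gives you a detection limit.

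I would go ahead with your design. Match DMSO across conditions, lyse the washed cells in RIPA or SDS buffer with inhibitors, and load roughly 30 µg per lane. Take short and long exposures, keep actin unsaturated and check it against a total protein stain. Confirm that GSK343 lowers H3K27me3, using a lysate that includes chromatin, and that dinaciclib lowers Rb phosphorylation in MDA-MB-231 or RNA polymerase II Ser2 phosphorylation in either line, since BT549 lacks Rb. A reproducible band near 66 kDa that aligns with T47D and rises above vehicle indicates restored ERα protein, and its loss after ESR1 knockdown would confirm identity. Express it relative to T47D, since fold change over a blank is unstable. No band, with viable cells and engaged targets, means no detectable restoration under these conditions. Functional receptor would need a separate estrogen-response test.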